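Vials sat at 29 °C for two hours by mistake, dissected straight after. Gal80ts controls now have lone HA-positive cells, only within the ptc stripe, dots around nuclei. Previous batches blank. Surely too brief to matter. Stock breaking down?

Your stock is probably fine. Two hours at 29 °C can be enough to label single, well-separated cells, probably because some escape Gal80ts before their neighbours. Dots around the nucleus fit newly made protein still in the ER, if yours is membrane-bound or secreted. Losing Gal80ts should label the whole stripe.

Stain unshifted siblings alongside a deliberate two-hour shift, using identical imaging settings:

1. If only shifted larvae are positive, it was the warming. Replace those controls with vials kept at 18 °C, allowing several days if you reuse warmed ones.
2. If both have scattered cells, suspect leakiness. Log the incubator temperature and minimise bench time before fixing.
3. If unshifted larvae show full stripes, check the parents' markers and recross from a backup Gal80ts stock.

Keep the slides, as they could be a useful early trafficking time point. A Calnexin co-stain on the repeat will show whether the dots are ER.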